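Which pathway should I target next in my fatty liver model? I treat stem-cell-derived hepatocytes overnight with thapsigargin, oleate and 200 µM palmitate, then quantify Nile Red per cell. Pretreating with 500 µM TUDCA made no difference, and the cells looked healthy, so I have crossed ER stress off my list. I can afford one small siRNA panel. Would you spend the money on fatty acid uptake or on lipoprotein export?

Hold the order, because that much palmitate can completely hide TUDCA rescue, even in healthy-looking cells. Repeat at 0, 50, 100 and 200 µM palmitate with 25 µM oleate. At each load, compare fatty acids alone (F), added thapsigargin (S), and thapsigargin after TUDCA (R). The stressor contributes (S − F)/S of your signal. Where S clearly exceeds F, the rescued fraction is (S − R)/(S − F). Look mainly at 0 and 50 µM, though your line's threshold may differ. Rescue there would put ER stress genes back on your shopping list.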